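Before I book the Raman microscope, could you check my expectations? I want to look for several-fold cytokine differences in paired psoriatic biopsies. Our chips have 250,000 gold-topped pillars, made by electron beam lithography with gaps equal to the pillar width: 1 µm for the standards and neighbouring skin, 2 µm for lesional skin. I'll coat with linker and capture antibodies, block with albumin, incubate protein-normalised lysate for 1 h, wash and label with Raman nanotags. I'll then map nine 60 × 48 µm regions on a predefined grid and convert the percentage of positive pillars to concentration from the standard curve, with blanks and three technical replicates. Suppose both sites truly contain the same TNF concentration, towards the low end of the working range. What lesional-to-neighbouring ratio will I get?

At low occupancy, the chance that a pillar scores positive is roughly proportional to its antibody-coated area. A 2 µm pillar has four times the top area of a 1 µm pillar. Because the gaps scale too, both designs have the same gold coverage, but each mapped region holds about 180 large pillars against 720 small ones. Similar numbers of captured molecules are therefore divided among a quarter as many pillars.

You should expect an apparent ratio of roughly four, although the true ratio is one. Multiple occupancy, limited diffusion or sample depletion could pull it lower. Ordinary variation in fabrication or coating would add scatter, but this chip difference is systematic and follows the tissue type exactly. Blanks, protein normalisation and replicates will not remove it, and it is as large as the biological effects you want to find.

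Before booking, put standards and both biopsies on one pillar size, ideally randomised across chips from one coating batch. If you must use the 2 µm chips, give them their own standard curve.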